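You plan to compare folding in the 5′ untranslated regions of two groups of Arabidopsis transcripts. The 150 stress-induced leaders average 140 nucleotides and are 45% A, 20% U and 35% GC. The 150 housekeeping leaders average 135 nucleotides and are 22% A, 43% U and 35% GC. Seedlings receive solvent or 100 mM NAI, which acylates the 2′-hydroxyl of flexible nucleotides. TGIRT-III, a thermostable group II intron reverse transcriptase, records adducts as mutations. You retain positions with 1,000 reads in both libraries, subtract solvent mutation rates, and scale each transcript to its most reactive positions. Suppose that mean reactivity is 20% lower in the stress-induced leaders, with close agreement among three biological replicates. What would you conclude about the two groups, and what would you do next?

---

Lower reactivity would ordinarily suggest more pairing, but several steps separate a flexible nucleotide from its score. Length and GC content are closely matched, so neither offers an easy explanation. Solvent subtraction removes background errors, and the depth threshold limits sampling noise. Replicate agreement makes chance unlikely, although any systematic bias would repeat equally well.

The conspicuous remaining difference is that about 23% of positions are A in one group and U in the other. NAI attacks the ribose, so it can report on all four nucleotides, but it need not do so equally. Unpaired A is generally known to acylate readily. Considered alone, that would make the A-rich stress leaders more reactive, and the observed decrease would look conservative.

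An adduct is not yet a mutation, however. TGIRT must reach it and then misread it. If the enzyme copies it correctly, or stops and the fragment is lost, the adduct goes uncounted. Those outcomes can depend on the base, so the chemical preference for A cannot establish the direction of the final bias. The solvent library has no NAI adducts and cannot correct this.

The required imbalance is modest. If U yields 2.4 times the signal of other bases at equal flexibility, the stress leaders average 1.28 units and the housekeeping leaders 1.60. That is the whole 20% deficit with no difference in folding. The factor is illustrative, and whether this enzyme and reagent produce it remains a risk to be tested.

Scaling does not rescue the comparison. If the same responsive base supplies the top positions in both groups, the denominators are similar and the composition effect survives. If the peaks differ, scaling introduces another difference between the means.

The lower signal is therefore credible, but greater folding is not established. The next step is to reanalyse the existing unscaled, solvent-subtracted rates separately for A, U, G and C, comparing groups with transcripts as the units. A deficit persisting within each base would support more constrained stress leaders, while its disappearance would point to composition or scaling.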